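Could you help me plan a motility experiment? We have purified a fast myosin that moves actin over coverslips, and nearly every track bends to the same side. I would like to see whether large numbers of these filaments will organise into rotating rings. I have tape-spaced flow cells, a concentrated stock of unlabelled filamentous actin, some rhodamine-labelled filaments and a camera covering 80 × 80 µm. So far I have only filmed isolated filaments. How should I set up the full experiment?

The usual approach is to pack the surface with actin, because rings arise through collisions, but this delays and suppresses them. Filaments first stream along the perfusion direction and must curve out of those streams to close into rings. Crowding appears to stabilise the streams well before the surface is full.

1. Using isolated filaments, increase the myosin loading until curvature stops rising. Divide 115 by the curvature in degrees/µm for a rough lower estimate of ring diameter in µm. A weakly curving motor may make no rings.

2. Aim for about 15 filaments/µm², near the onset of collective motion. This is the choice that matters most. Start with about 2.4 µM unlabelled filamentous actin and a trace of labelled filaments, then measure density as labelled count ÷ (area × labelled fraction). With one filament in 500 labelled, you want about 190 visible in your field.

3. Bind the actin without ATP, wash away unbound filaments, and only then add ATP. Dense actin supplied with ATP and left unwashed can give nothing but streams for half an hour. Gentle perfusion might help, but that is untested.

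4. Film for 15–20 minutes from ATP addition under low illumination. Score after ten minutes, since some early rings dissolve. A slow motor could need 60–90 minutes.

5. Check that each ring stays in place and turns the way your single filaments curve. About a tenth of its filaments may run backwards.

6. If streams persist, reduce the actin and check the wash, because waiting only partly compensates. If filaments circle independently, add more.

Omit methylcellulose initially, since 0.5% or more can destabilise rings. The density target rests mainly on one motor and its lower limit is unknown, so try loadings on either side, and recalibrate when you change filament length or additives.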